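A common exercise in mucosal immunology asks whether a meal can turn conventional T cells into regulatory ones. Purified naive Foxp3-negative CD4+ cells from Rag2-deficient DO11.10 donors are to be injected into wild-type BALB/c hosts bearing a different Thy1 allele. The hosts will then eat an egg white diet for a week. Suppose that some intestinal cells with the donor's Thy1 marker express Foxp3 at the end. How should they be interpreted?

Existing Tregs complicate such readings when intact Rag2-deficient DO11.10 mice are fed antigen. On chow alone, their gut Foxp3+ percentage can exceed that of wild-type mice despite a nearly Treg-free spleen. This varies between labs, so direct feeding calls for checking untreated gut tissue in one's own colony.

Here, purification excludes donor Tregs, and the congenic marker excludes the host's. Gate on live CD4+ cells with the donor marker, calculate their Foxp3+ percentage, and read the positive cells as having converted after transfer.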